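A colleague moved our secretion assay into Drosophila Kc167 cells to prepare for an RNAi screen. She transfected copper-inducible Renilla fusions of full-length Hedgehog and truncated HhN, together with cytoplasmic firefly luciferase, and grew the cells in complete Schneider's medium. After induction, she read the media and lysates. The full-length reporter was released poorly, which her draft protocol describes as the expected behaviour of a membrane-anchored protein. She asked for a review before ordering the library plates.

Add cholesterol to the cultures before and during expression, then repeat the measurement. Hedgehog acquires its cholesterol anchor by a self-cleavage that consumes the sterol. Fly cells must import all of theirs, and serum may not keep up with an overexpressed reporter. Much of the protein described as anchored could be uncleaved precursor in the endoplasmic reticulum.

Use a water-dispersible culture concentrate, initially at 1×, or 4 µL of 250× stock per mL. Start when transfection is finished and allow five days before induction. If the screening schedule is shorter, start before transfection. Supplement both constructs at every feed, then induce for 36 hours in fresh medium containing cholesterol and 100 µM copper sulfate.

The benefit is known for luciferase fusions in S2 cells, so check it in this line with 0, 0.5×, 1× and 2× supplement. Include carrier alone if available, since cyclodextrin could alter release. Probe lysates for the signalling domain and quantify the processed band near 56 kDa and the precursor near 80 kDa. Calculate f = processed/(processed + precursor), and adopt the lowest dose at which f levels off while the cells and firefly readings remain healthy.

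Next calculate R = medium activity/lysate activity. If supplementation raises f and R for the full-length reporter but does not raise R for HhN, the original medium was limiting. R/f estimates release relative to mature cellular protein, provided that both forms are equally bright and only the processed one leaves. The protocol should record dose, f and R together.

Finally, remove the claim about anchoring. HhN collects in the endoplasmic reticulum and Golgi and is more sensitive to COPII depletion. Because the reporters travel differently, even their corrected ratios cannot show how firmly the anchor holds.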